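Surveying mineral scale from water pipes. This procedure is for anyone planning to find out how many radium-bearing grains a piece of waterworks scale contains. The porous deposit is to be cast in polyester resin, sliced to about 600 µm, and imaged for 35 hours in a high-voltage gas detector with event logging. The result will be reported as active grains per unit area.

1. Polish the slices to under about 100 µm before imaging. In thick epoxy on the BeaQuant, surface air pockets mimic weak grains and inflate a simple spot count. Thinning largely prevents this there, making it the first thing to try with polyester.
2. Overlay electron images and elemental maps. These reveal voids and help to distinguish grains from sorbed activity, which can count just as steadily.
3. Select several confirmed grains, faint ones included, several pores far from grains, and an intact blank zone. You need references from the same run because another resin or detector may behave differently.
4. Split the full record into 25 periods of 84 minutes, and graph each reference's and candidate's fraction of counts per period. Keep the earliest data, since pockets in epoxy typically rise for 4–10 hours before flattening. Long-lived particles run level on average, while dust and electronic signals subside.
5. Omit rising spots as probable artifacts only when the pores rise and the grains and blank run level. Failing that, count the grains confirmed by microscopy and record the other spots as unassigned.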